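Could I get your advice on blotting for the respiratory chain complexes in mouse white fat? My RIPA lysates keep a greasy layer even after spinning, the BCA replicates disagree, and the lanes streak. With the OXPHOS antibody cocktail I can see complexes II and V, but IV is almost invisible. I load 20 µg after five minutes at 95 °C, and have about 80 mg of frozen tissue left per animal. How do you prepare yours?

I would stop boiling the samples and remove more of the fat. The usual rodent cocktail detects complex IV through MTCO1, a very hydrophobic protein that aggregates at 95 °C, while lipid carryover explains the erratic BCA and streaking.

Homogenize 40 mg, keeping the rest in reserve, in about 200 µL of cold, detergent-free Tris saline with protease inhibitors. Spin at 1,000 g for ten minutes at 4 °C and lift off the fat cake, keeping both liquid and pellet. Add concentrated RIPA detergents to 1×, resuspend, and leave on ice for 30 minutes. Spin at 16,000 g for 15 minutes, transfer the clear layer to a fresh tube with a gel-loading tip, and repeat until no film remains.

Run the BCA on a fivefold dilution. Warm 20 µg in reducing sample buffer at 37 °C for 15 minutes, separate on a 12% or gradient gel, and transfer to PVDF. Include unboiled heart lysate as a positive control and normalize to a total protein stain. Expect MTCO1 near 40 kDa, well below its predicted mass.

Before using more tissue, respin any unboiled lysate and compare 37 °C with 95 °C. If streaking persists, use methanol/chloroform precipitation, checking MTCO1 recovery. If only complex IV stays faint, probe separately for COX4.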